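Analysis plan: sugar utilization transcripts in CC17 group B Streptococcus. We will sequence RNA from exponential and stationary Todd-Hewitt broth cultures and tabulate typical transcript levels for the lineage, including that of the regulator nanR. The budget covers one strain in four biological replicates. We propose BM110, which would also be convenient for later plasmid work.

BM110 accepts plasmids readily because it lacks SagCOH1II, a restriction-modification system found in about 90% of CC17 isolates. The same system raises nanR mRNA by methylating a site just upstream of the start codon. A table built on BM110 would therefore understate the lineage's usual nanR level in both growth phases, however deeply we sequenced.

Before preparing libraries, we will search candidate assemblies for SagCOH1II, using COH1 as the positive control, and accept only a carrier. COH1 will replace BM110 as our first choice for sequencing.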